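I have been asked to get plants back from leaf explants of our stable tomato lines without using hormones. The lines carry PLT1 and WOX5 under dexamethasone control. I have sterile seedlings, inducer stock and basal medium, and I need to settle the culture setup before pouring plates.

I should leave dexamethasone out of the plates. At 10 µM throughout the medium, it covers explants with embryo-like structures that arrest while globular. Inducing one patch gives fewer embryos, but these can become plants.

I will drip 10 µl drops of sterile 1.6% alginate into 1% calcium chloride, equilibrate the beads in liquid culture medium for over an hour, then soak them in medium containing 10 µM dexamethasone. They go on the upper leaf surface. The evidence is qualitative, so I will check cotyledonary embryos and rooted plants per explant myself.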